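Material that lies on or beside a structure is easily counted as being within it. A microbiologist who cultures a ground-up lymph node counts bacteria lodged in its capsule and attached vessels along with those in the immune tissue. Rinsing is unlikely to remove them all, so stained sections are needed to establish entry.

Likewise, host RNA that purifies with virus shells and resists digestion looks like packaged cargo. Yet some cellular RNA survives the same treatment with no shells present, as processing virus-free cells reveals. In both cases, joint recovery is mistaken for inclusion.

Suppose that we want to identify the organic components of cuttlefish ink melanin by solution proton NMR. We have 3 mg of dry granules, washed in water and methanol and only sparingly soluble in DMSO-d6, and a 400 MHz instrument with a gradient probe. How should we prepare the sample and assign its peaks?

The granules, like the node or the shell fraction, may bring outsiders along. Adsorbed ink compounds would correspond to the peripheral bacteria and unpackaged RNA, and could dominate an extract in which little pigment dissolves. We would then credit melanin with components that it lacks. Having neither sections nor a pigment-free preparation, we must test attachment directly.

In brain neuromelanin, the first extract contains loose compounds, including one with an aromatic peak at 7.2 ppm. For cuttlefish this is a suspicion, to be checked before assigning anything. Stir 1 mg very slowly in 0.7 mL of DMSO-d6 for 48 hours, centrifuge, and try 8,000 water-suppressed scans. Re-extract that pellet two or three times, recording identically, and measure diffusion. Provisionally assign the persistent, slowly diffusing signals to the pigment, and withhold those that fade or move fast.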